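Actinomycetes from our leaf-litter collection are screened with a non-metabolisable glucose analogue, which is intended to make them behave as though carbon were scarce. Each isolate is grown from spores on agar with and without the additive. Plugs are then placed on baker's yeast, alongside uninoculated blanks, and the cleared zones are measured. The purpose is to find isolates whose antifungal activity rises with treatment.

1. Seed about 10³ viable spores per plate, on equal agar volumes. A packed lawn can start producing unaided, probably from starvation, which would disguise the additive's effect.
2. Try 10⁴ and 10⁵ as well. The supporting evidence is slight, comes from Streptomyces and differs among labs, so check each isolate.
3. Score the additive where growth is consistent and untreated zones are small, because this leaves room for a rise.
4. Compare extracts by LC-MS before rejecting an isolate, as equal zones need not mean equal production.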